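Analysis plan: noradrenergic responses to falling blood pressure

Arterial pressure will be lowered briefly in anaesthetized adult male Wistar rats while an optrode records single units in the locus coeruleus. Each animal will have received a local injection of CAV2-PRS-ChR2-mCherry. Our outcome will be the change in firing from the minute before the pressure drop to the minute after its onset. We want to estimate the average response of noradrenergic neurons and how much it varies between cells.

Inclusion will rest on excitation by light pulses of up to 1 s. Some opsin-expressing neurons in this nucleus respond slowly and variably, probably because small photocurrents take longer to bring them to threshold. Requiring prompt spikes after brief pulses would be expected to remove a third to a half of light-excited units, although that estimate rests on few cells.

1. We will stain for dopamine β-hydroxylase to confirm that expression is confined to noradrenergic neurons.

2. We will locate units by their spontaneous firing and large spikes lasting at least 1 ms.

3. Before lowering pressure, we will deliver 1 s pulses of 445 nm light, starting at 20 mW, and retain every unit whose firing rises above baseline.

4. We will then test locking with 5–100 ms pulses and record the duration each unit needs. Reliable spikes with short latency and low jitter will count as good evidence of tagging. Failure at this step will not exclude a unit.

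5. Units needing longer pulses will be designated provisionally tagged, because a rate increase alone leaves open excitation through gap junctions, wider circuits or heating.

6. Because results differ between labs, we will apply long pulses to mCherry-labelled cells and their unlabelled neighbours in slices from identically injected rats. Excitation of unlabelled cells will mean that slow responders are reported separately.

We expect the slices to show excitation only in labelled cells. With that result, the mean and spread of the pressure response will be calculated from locked and provisionally tagged units together, and each unit's required pulse length will be tabulated beside its change in firing.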